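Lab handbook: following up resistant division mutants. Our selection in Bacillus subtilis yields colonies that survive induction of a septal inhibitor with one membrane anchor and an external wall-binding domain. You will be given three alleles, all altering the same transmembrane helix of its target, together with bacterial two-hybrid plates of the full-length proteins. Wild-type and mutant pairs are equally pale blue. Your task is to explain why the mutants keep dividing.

Test for lost recruitment first. Full-length colour can stay unchanged even when the inhibitor no longer reaches the septum, possibly because of overexpression or additional contacts. Steps 2 and 4 matter most.

1. Rebuild each allele at the native locus, because any remaining wild-type target could recruit the inhibitor.

2. Image fluorescent inhibitor with an independent division marker. Divide the number of marked rings containing inhibitor by all marked rings, and compare with wild type. Diffuse inhibitor beside intact rings indicates failed recruitment, provided a blot shows intact fusion at similar levels. If it degrades rapidly, delete the responsible protease in every compared strain.

3. Find the segment sufficient for localization, using truncations and swaps with a protein of similar topology. Score localization and growth inhibition separately, and choose by localization, because an anchor may localize faintly yet inhibit nothing. If no stable segment localizes, omit the segment assays.

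4. Repeat the two-hybrid assay with that segment against every target, keeping full-length inhibitor alongside. The segment can expose a loss that the whole protein hides.

5. Co-immunoprecipitate segment and target from Bacillus to confirm the result in native membranes. Normalize recovery to wild type across biological replicates.

6. Check specificity. Depleting the target should remove inhibitor localization, while depleting another complex member should not. Inhibitor substitutions at the proposed interface should remove both localization and inhibition. Predicted structures are only supporting evidence.

7. Measure cell length without inhibitor, because hyperactive division mutants are typically short.

Lost localization, reduced segment binding and normal length support impaired recruitment. If recruitment persists or cells are short, investigate activation or tolerance. The evidence behind this procedure is narrow and qualitative, so let your own side-by-side results decide whether the original plates misled you.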